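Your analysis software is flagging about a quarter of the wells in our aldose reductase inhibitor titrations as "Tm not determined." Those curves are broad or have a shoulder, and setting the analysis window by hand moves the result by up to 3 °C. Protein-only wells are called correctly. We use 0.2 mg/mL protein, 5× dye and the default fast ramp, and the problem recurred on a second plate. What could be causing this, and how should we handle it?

The likeliest cause is overlapping melts of free and inhibitor-bound enzyme, leaving no single Tm to call. Your protein is about 5.5 µM, so check whether the flags cluster near or below that inhibitor concentration. Partial cofactor occupancy can also split curves, as many inhibitors prefer the NADP⁺ complex. Flags mainly at high concentrations suggest precipitation or dye interference instead.

Rerun two affected titrations at 1 °C/min to improve resolution, with and without 200 µM NADP⁺, including matched protein-only and compound-plus-dye controls. Exclude concentrations that give cloudy wells or bright blanks.

Please don't report the hand-windowed values. If shoulders persist, export the curves and fit two transitions, or mark them as biphasic and compare shifts at one inhibitor excess, such as 50 µM. Use an activity assay for those compounds' potencies.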